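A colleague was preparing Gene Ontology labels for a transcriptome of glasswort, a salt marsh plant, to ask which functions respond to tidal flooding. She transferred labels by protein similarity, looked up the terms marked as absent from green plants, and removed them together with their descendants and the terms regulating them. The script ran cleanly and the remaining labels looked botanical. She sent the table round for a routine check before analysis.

Review: Reading the surviving labels cannot reveal what went missing. Curators have given plant genes some terms that descend from, or regulate, supposedly non-plant processes, and this script erases them. How often that happens is unmeasured, so first intersect the deleted terms with the experimental annotations for all green plants.

Then redo the table from the unfiltered labels. Take that plant-wide experimental collection, add terms restricted to plants, and extend it to all ancestors, tracking their sources. Examine each clash with a constraint separately. A real plant process stays, whatever its parent. An apparent computational guess filed under a manual evidence code goes, after which the ancestors need recalculating.

Transferred labels that fall outside this vocabulary may still carry information. Substitute the most specific permitted ancestor on each route toward the root, keeping the old label alongside and marking the new ones provisional.

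Before signing off, justify any experimental annotation still lost and trace any remaining animal term to its source. Also look through the exclusions for valid but unannotated functions. Halotropism, directional growth in response to salt, matters here and may need adding by hand.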